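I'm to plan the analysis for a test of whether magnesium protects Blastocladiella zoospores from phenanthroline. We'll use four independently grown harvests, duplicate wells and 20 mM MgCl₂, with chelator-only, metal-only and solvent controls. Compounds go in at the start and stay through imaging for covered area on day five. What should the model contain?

Pseudoreplication is the standard worry, but four independent harvests give me real replication.

I'm less happy that the response variable registers survivors only if they also develop. Measures that depend on a later step lose everything that stalls earlier. Mouse tumour cells can take up a therapeutic adenovirus yet look uninfected, because infection halts before the reporter shows. Stalled spores would similarly look dead, pulling my magnesium estimate towards zero under any model.

Metal can keep chelated chytrid cultures alive without growth. That's unproven for this fungus, but checking takes only one more time point. I'll ask for day-five images, a change to plain medium in every well, and day-nine images. Then I'll fit a beta mixed model with metal, chelator, time and their interactions, nesting wells within harvests. At both times I'll contrast combined wells with identically handled chelator-only wells, correcting for multiple comparisons.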